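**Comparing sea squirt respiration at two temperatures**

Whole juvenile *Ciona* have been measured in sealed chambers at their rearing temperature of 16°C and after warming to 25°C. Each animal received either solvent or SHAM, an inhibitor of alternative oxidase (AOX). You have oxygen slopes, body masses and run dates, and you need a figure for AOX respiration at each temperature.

Measure how much oxygen consumption SHAM removes while potassium cyanide (KCN) is present, and build the comparison on that. Solvent minus SHAM works only if other oxygen use holds steady. At millimolar doses, either inhibitor alone can raise an unstressed animal's rate roughly two- to threefold, and stress may cancel or invert the response. The evidence comes from few species and labs disagree, so use the steps below to see how *Ciona* behaves.

1. Try a range of doses, including SHAM with and without KCN. Take the lowest SHAM dose that gives maximal suppression of cyanide-resistant uptake. Whole juveniles may need more than isolated mitochondria, and every effective dose may stimulate when given alone.
2. At each temperature, run solvent, SHAM, KCN and KCN plus SHAM on about ten juveniles apiece. Follow your local cyanide safety procedure.
3. Keep solvent, pH and exposure time identical. Give each treatment an animal-free blank, remembering that blanks miss reactions that need tissue.
4. Model the drug-by-temperature interaction with body mass and run date included. Express each single-drug result as a rise or fall from that temperature's solvent control.
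5. Calculate apparent AOX capacity as rate(KCN) − rate(KCN + SHAM), and list the rate with both drugs as residual consumption. Capacity may exceed the whole control rate.
6. Withhold pathway percentages if either drug increases uptake or their separate reductions total well above 100%. A flat SHAM response in warm animals may reflect two effects cancelling.
7. If SHAM raises uptake, repeat with catalase. A smaller rise points to peroxide.
8. Check siphon responses to touch, and assay lipid and protein oxidation, since damage can occur without a change in respiration. Confirm with a second inhibitor or a knockout before blaming such effects on loss of AOX.

The resulting capacity still depends on SHAM's specificity. Flux through AOX in undrugged animals calls for oxygen isotope discrimination.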